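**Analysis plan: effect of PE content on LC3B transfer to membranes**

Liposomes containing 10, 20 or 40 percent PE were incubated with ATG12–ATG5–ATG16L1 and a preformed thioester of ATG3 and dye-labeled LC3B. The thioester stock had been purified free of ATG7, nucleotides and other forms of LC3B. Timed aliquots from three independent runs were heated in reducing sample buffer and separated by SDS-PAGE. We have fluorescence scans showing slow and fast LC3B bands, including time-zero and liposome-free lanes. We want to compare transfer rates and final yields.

Quantify lipidation directly from the band shift in the unfractionated aliquots. This reading becomes unreliable when ATG7 and ATP generate soluble AMPylated LC3B, which can migrate with LC3B-II and must then be separated from it by pelleting the membranes. Here, all LC3B enters as a purified ATG3 thioester, so the intermediate is neither supplied nor produced. The existing scans are sufficient.

1. Confirm that the scans are unsaturated and that the bands lie within the detector's linear range. Use the same settings for lanes that will be compared.
2. Confirm that reduction released the remaining thioester-bound LC3B, so that unreacted substrate is counted in the slow band. Measure any labeled material higher in the lane as part of the total.
3. Draw consistent boxes around the bands and subtract local background from each.
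4. Calculate percent lipidated as 100 × fast band / sum of all LC3B bands in that lane. This ratio allows for small differences in loading.
5. Inspect the time-zero and liposome-free lanes, which should have little or no fast band. Check that total LC3B signal stays roughly constant through each time course, and flag lanes with substantial losses.
6. Plot percent lipidated against time for each PE level in each run. Estimate the initial rate from the early, approximately linear points. If the first sample is already near the plateau, report the rate as a lower bound.
7. Take the plateau as the final yield. Where a curve is still rising, report the yield at the last sampling time and label it accordingly.
8. Compare PE levels within each run, treating independent runs as the replicates. Show individual rates and yields alongside their means and standard deviations.

Describe the results as single-turnover transfer from ATG3, since the enzyme cannot be reloaded in these mixtures.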